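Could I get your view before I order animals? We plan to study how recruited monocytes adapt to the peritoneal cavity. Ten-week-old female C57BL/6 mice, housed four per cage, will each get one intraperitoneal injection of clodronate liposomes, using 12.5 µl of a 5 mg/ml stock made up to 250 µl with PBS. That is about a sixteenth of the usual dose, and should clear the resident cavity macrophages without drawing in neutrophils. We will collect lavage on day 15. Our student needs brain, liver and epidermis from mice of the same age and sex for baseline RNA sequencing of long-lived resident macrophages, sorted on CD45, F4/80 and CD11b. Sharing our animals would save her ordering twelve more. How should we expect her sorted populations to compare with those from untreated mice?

The tempting expectation is that a small local dose leaves distant macrophages untouched. Each mouse receives 12.5 µl × 5 µg/µl = 62.5 µg of clodronate, but what matters is where the liposomes go.

They do not appreciably cross an intact blood-brain barrier or enter the avascular epidermis. Released clodronate enters cells poorly and clears quickly. Direct depletion of microglia and Langerhans cells is therefore unlikely.

The liver has no such protection. Peritoneal particles drain through diaphragmatic lymphatics into blood, where Kupffer cells capture them efficiently. Assume one million cavity macrophages, ten million Kupffer cells, and half the dose reaching the liver. Cavity cells would receive about 31 µg/1 million = 31 pg each, and Kupffer cells 31 µg/10 million = 3 pg each. In an assumed cell volume of 1 pl, that is 3 g/l, or roughly 10 mM at 300 g/mol, before leakage. Even tenfold less might be harmful. These assumptions cannot establish killing, but the low dose cannot be taken to exclude it.

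Would fifteen days erase any damage? Numbers could recover through survivor proliferation and monocyte recruitment, but recruited cells take weeks to months to acquire the full resident programme, including TIM4. CD45, F4/80 and CD11b would not reliably separate them from the original residents. A normal-looking sort could thus yield an altered transcriptome. Adding TIM4 would exclude many newcomers, but would not make exposed survivors untreated. Nor would an absence of cavity neutrophils show that the liver was spared.

The best plan is to share brain and epidermis, recording the treatment, and order untreated mice for the liver. Microglia and Langerhans cells should closely resemble baseline, with fairly high confidence. Kupffer cells may be partly replaced or altered, a substantial risk of uncertain size. If her analysis requires all three tissues from the same animals, she should order all twelve.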